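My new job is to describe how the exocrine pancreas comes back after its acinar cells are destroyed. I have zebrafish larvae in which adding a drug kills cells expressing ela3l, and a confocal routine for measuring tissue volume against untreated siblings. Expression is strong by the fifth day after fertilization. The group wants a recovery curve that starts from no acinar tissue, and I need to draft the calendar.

My start date depends on when normal growth slows, which strong expression cannot tell me. On days 5–7, acinar tissue is still multiplying quickly, so treatment then leaves several percent behind, probably cells too immature to express the killing construct. My curve would largely record their expansion. I will therefore add drug on day 7 and remove it on day 9. That should clear virtually everything and expose a delayed recovery, likely from progenitors lacking ela3l, although their role is unproven. As a check, EdU-labeled acinar cells should be nearly absent through four days after washout.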